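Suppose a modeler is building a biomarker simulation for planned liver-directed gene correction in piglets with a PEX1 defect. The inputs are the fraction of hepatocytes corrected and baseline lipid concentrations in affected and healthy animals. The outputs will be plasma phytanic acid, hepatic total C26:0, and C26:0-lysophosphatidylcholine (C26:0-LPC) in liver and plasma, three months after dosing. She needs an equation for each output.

Each concentration reflects a balance between supply and removal in one pool. Let U be its untreated value and W its healthy value. If treatment removes a fraction f of the excess, the treated value is X = U − f(U − W), so f = (U − X)/(U − W).

Giving every output the same f would assume that hepatocyte peroxisomes control every balance equally. Instead, assign f by pool, assuming most hepatocytes are corrected.

Phytanic acid enters through food and can be cleared by the liver, so set f near one. Hepatic total C26:0 sums chains across lipids whose bulk responds to local oxidation, so its f also approaches one.

That total's f is an average weighted by each species' excess. C26:0-LPC carries so little weight that the average barely constrains it. Its balance also involves phospholipid remodeling, lysophospholipases and possibly outside supply, and it can remain elevated in corrected liver. Set its f near zero in both liver and plasma, giving X ≈ U.

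These starting values come from sparse mouse evidence. Refit them using both assays on the same piglets.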